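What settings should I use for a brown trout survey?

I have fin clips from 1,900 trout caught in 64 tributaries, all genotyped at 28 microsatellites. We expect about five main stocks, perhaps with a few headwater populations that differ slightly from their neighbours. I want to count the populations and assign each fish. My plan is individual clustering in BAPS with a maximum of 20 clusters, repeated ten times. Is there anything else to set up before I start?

Best answer: Add a tributary-level analysis, and be ready to go far above 20. That maximum also limits how finely BAPS divides the fish when the search begins. A small headwater population absorbed at that stage may never be separated again, so all ten runs could return the same undercount.

Run group clustering with tributaries as groups, say ten times at K = 30, and note the highest log marginal likelihood (logML). Then cluster individuals, keeping the fish, loci and model unchanged. The individual search is free to choose the tributary solution, so scoring below it proves that it missed something better.

Repeat at maxima such as 100, 300, 500 and 800 until the best logML equals or exceeds the tributary score and levels off. Those values rest on limited experience, so let your scores decide. If your version accepts a starting partition, give it the tributary solution too.

Keep the top-scoring result, compare membership between the routes, and check that any tiny cluster is not simply a family of siblings.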